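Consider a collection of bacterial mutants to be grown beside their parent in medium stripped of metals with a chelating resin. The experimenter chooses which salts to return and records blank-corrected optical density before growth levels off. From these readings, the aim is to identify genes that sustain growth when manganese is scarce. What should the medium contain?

Define R = mutant growth / parent growth. R falls below one when cells experience a shortage that the missing gene helps them tolerate. Many enzymes accept iron or manganese, so iron could ease that shortage. This mechanism is unproven, but 1 µM iron can erase a defect. Restoring everything except manganese therefore risks R ≈ 1 for genuine hits. It follows that preculture and assay should omit manganese, iron and zinc. Return each separately at 1 µM, keeping manganese-rescued mutants whatever iron does. Because three metals are missing, specificity requires independent evidence, such as a worsened defect without manganese importers.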